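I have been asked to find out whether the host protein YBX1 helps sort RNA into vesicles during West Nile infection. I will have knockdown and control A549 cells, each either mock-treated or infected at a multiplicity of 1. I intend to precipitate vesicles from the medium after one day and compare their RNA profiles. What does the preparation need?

Straight precipitation would leave viral RNA in my pellets. If the knockdown changes virus output, I could misread that as altered sorting. Heating alone won't settle it, because RNA traces remain even when no plaques form.

I need RNase A in the tube during heating. That gives pellets negative by endpoint RT-PCR for at least one strain under these conditions. Heat probably opens virions more readily than vesicles, but I'll rely on the assay rather than that explanation.

All four groups will get the same handling: clarify, add 1 U/mL RNase A, heat for 30 minutes at 56°C, spin, and precipitate with ExoQuick-TC. Nothing leaves containment before a plaque assay confirms inactivation.

I'll recover host RNA, though I can't say what proportion, and my controls would hide a shared loss. I'll therefore split an infected harvest, digest one half hot and the infectious half at 37°C, and compare viral RNA and three host RNAs by RT-qPCR against a spike-in added at lysis. If heating clears the viral signal and spares the host signals, I'll profile every pellet that tests negative.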